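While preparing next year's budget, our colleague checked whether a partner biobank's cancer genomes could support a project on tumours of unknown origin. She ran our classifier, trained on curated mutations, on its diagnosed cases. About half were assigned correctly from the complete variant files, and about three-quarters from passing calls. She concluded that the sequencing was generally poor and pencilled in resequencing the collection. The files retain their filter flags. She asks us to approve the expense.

Hold the expense, because this gap does not establish generally poor sequencing. One recurring, context-specific artefact can cause most of it. Find substitution classes overrepresented among failed calls across tumour types, and check for nearby single-base repeats. Remove each candidate's failed calls alone, rescore with the same model, and divide the gain by the gain from full filtering. The share can reach roughly four-fifths, although evidence is limited, so confirm it in held-out cases. If one artefact dominates, this gap gives little reason to resequence. Judge the project on fully filtered calls.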